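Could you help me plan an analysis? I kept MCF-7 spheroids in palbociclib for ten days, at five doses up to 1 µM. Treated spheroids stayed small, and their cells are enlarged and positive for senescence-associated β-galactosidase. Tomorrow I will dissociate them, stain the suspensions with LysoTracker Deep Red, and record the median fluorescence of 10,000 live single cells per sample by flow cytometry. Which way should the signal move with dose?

Most people would first predict a rise, because senescent cells expand their lysosomes, and that is right here. The prediction fails when fluorescence is summed over an intact spheroid, where having less living tissue pulls the total down. Your readout is a median per live cell, stained after dissociation, so the amount of tissue does not enter it.

Stain at equal cell density for equal times. Subtract each sample's unstained median, since senescent cells are more autofluorescent, and divide by the corrected vehicle value. Read an increase as lysosomal expansion consistent with senescence.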